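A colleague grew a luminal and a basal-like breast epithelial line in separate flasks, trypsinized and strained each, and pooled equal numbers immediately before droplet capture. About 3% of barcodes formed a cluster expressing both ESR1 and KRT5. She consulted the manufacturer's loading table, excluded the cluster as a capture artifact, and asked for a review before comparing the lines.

Mixed barcodes arise when cells share a droplet, either by chance or because they remained attached. In digested epithelium, attached neighbors can push doublet estimates toward 30%, making loading tables misleading and a synthetic mixture test necessary. These lines grew apart, however, so no junctions between them could have survived digestion. Chance pairing is the right model for this cluster. With equal pooling, about half of chance doublets contain both lines, so her 3% implies an ordinary chance rate near 6%. Her exclusion is sound, and she can proceed after routine quality filtering.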